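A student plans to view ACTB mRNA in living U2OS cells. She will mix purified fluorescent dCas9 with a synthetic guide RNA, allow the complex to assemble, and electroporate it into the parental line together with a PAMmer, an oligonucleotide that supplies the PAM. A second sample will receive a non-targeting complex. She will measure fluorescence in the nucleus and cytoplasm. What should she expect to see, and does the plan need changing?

How dCas9 meets its guide determines which precautions an imaging experiment needs. When cells make fluorescent dCas9 continuously from a strong promoter, a single U6 guide cassette plus PAMmer can leave even an abundant mRNA without obvious cytoplasmic labeling. Guide dose can limit relocation in those cells, probably because too little of the protein gets loaded. Tandem guide cassettes are then worth trying before the spacer is replaced.

Here, however, the protein receives its guide in the tube, and the cells make no dCas9 of their own. Cassette number is irrelevant to a preloaded complex.

If delivery, spacer and PAMmer all work, the student should expect more cytoplasmic signal with the ACTB complex than with the control. Both samples should receive equal amounts of complex and PAMmer and be imaged with identical settings. She should record absolute cytoplasmic intensity as well as the cytoplasm-to-nucleus ratio. An equal signal in the control would indicate nonspecific fluorescence, and a missing signal would call for checks of delivery, PAMmer and spacer.

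She should proceed as planned and confirm the pattern by single-molecule FISH.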